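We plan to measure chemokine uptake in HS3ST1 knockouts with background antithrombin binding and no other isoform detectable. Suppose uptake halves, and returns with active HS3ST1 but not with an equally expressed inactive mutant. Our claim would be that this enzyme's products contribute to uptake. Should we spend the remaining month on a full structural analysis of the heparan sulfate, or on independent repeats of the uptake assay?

Off-target editing is the usual objection, but rescue that requires the active enzyme answers it.

Your depletion check does rely on one signature for a diverse target, so other forms can persist unnoticed. Peptide fibrils can likewise keep their β-sheets while lacking the customary X-ray peak. In knockouts like yours, most 3-O-sulfate may survive despite negative antithrombin staining and qPCR. That undermines anyone who claims that the modification is absent or unnecessary.

You would claim neither. If uptake falls without the enzyme and recovers with its activity, its products contribute, however much other 3-O-sulfate remains. No structural inventory could reverse that answer.

Spend the month on repeats. Run parent, knockout and both rescue lines side by side on separate days, and report the decrease and its rescue as evidence that HS3ST1 products contribute.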